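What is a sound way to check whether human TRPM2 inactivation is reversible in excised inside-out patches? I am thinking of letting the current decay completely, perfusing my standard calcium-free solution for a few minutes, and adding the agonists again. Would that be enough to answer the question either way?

The usual wash is 1 mM EGTA, but failure there doesn't prove intrinsic irreversibility. Its remaining 1 nM or so of Ca²⁺ likely keeps inactivated channels loaded. Ligand-free, Mg²⁺-free 10 mM CDTA can revive some current, though that finding is preliminary and unquantified. Try it beside EGTA and CDTA loaded to about 1 nM free Ca²⁺, using separate patches and equal, ligand-free, Mg²⁺-free washes. Don't assume revived channels are normal, since they seem to inactivate much sooner. If only plain CDTA restores current, keep it and take Ca²⁺ trapping as your hypothesis.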